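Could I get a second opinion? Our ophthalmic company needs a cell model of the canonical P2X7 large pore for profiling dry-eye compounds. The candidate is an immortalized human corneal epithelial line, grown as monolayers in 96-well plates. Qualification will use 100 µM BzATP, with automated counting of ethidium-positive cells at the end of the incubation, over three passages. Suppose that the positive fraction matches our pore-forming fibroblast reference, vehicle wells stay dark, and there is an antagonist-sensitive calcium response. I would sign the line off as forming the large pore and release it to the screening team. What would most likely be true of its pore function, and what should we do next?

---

BzATP, an antagonist-sensitive calcium response and ethidium uptake would ordinarily persuade me that canonical P2X7 is present. Could the line pass all three and still lack a normal large pore?

Dark vehicle wells make spontaneous leakiness unlikely, and three passages argue against a culture accident. The calcium result supports a working receptor, but channel opening and large dye permeability can be uncoupled, and the antagonist was tested only on calcium. That leaves the ethidium count carrying the whole claim.

Ethidium is a fairly small, singly charged dye that accumulates on nucleic acids. A slow trickle can therefore push a nucleus over threshold by the end of an incubation, and it then counts exactly like one that flooded within minutes. Matching the fibroblasts tells me how many cells admit some dye, while their permeabilities could differ enormously.

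Is there reason to expect a trickle in these particular cells? Pore formation depends on the receptor's long cytoplasmic tail, its abundance and its membrane environment. Human epithelia can express truncated splice variants that associate with full-length subunits and suppress pore activity. Corneal epithelium also normally stratifies, and a proliferating monolayer resembles its basal or wound-healing cells, where P2X7 supports calcium signalling and migration. A receptor that signals without strongly permeabilizing the cell fits that setting well. I can't establish the splice explanation from these facts, but the biology makes me doubt equivalence to fibroblasts.

I think it more likely than not that this line has functional P2X7 with weak or atypical pore activity, so I would hold the release. The next step is one time course of uptake per cell with a larger, doubly charged dye such as YO-PRO-1, beside the fibroblasts, with and without a selective P2X7 antagonist. Rapid, blockable uptake at a comparable rate would justify signing off. Otherwise, I would screen for pore effects in the reference cells.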